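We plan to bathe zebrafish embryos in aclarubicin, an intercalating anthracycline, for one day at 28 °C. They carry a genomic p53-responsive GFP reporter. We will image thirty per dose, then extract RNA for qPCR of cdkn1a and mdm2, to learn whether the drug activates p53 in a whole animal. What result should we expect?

Imaging and qPCR look unrelated, but here they measure the same kind of event. Whenever two methods pass through one susceptible step, the second tends to repeat the first one's mistakes. Antibody-based maps of where a protein binds DNA, for example, can repeatedly overlook the same sites near gene starts, possibly because the machinery there gets in the way.

Your common step is transcription from promoters wrapped in nucleosomes, which aclarubicin destabilizes. If enough drug gets in, I suspect that both signals will rise, and that you could attribute to p53 something it never did.

In human cells, such intercalators, doxorubicin among them, can activate an integrated p53 reporter in p53's absence, probably by exposing promoters. At least one raises native targets that way too. Matching GFP and RNA therefore won't establish p53 activation. Results differ from lab to lab, and fish may behave differently, so test it directly.

Treat reporter-bearing tp53-deficient embryos beside wild-type siblings, using closely spaced doses because the response may peak narrowly. Include bleomycin as a control that breaks DNA but spares nucleosomes, which should induce GFP only in the wild type. If aclarubicin still induces your readouts in mutants where bleomycin cannot, report a p53-independent component.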